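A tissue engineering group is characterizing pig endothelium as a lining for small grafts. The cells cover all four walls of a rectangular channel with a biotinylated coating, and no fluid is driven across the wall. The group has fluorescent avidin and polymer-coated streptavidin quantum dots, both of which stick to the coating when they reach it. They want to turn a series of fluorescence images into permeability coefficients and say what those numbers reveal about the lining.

Begin with how tracer reaches the coating. It can pass between cells or through them, and parallel fluxes add:

P = fⱼpⱼ + f꜀p꜀.

Here f is the fraction of surface occupied by junctions (j) or cell bodies (c), and p is the local permeability. Junctional sieving lowers pⱼ as tracers grow, so size orders tracers confined to that term. Cell bodies, however, occupy nearly all the surface, and even a modest p꜀ can dominate. Streptavidin dots appear to take this second path. Their resting apparent permeability can thus be around fourfold that of the much smaller avidin without any junctional defect.

Next, connect P to the images.

1. Binding keeps free tracer beneath the cells near zero, so the captured amount N grows as dN/dt = PAC, for wall area A and luminal concentration C. Verify in cell-free channels that binding capacity greatly exceeds delivery.
2. Verify also that fluorescence is proportional to amount. Then captured intensity is I = kN, and luminal intensity in the same segment, of volume V, is I₀ = kCV.
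3. Substitution eliminates k and C, leaving P = (dI/dt)(V/A)/I₀. For width a and height b, V/A = ab/[2(a+b)].
4. Obtain I₀ while perfusing about 0.1 µM tracer in 1% albumin. Obtain dI/dt by fitting images taken every two minutes for twenty minutes, each after a brief flush.
5. Because the slope sums both paths, separate them by location. Overlay deposits on cell borders and nuclei, ending with 10 nM platelet-activating factor to bring out faint protein leak sites. Lines and corners indicate junctions, while diffuse deposits suggest cell bodies.
6. Dots held in cytoplasm also contribute to I. Treat their P as apparent until the signal survives cell removal.

The fourfold figure comes from one rat cell type and one coating, so the group must measure its own ratio. Its verdict on the junctions should rest on protein tracers.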